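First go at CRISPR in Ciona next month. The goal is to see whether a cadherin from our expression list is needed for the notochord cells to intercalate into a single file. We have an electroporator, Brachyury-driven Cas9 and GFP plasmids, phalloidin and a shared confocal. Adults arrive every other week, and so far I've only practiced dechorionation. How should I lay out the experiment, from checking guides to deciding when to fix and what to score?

Plan on four deliveries: one to practice electroporation, one to test guides and two for the experiment. I'm assuming Ciona robusta at 18 degrees.

Before animals arrive, use CRISPOR to choose four guides in early extracellular-domain exons, avoiding known polymorphisms and related cadherins. Clone them into a Ciona U6 vector with the F+E scaffold, along with a nontargeting control. Practice with Brachyury-GFP alone until most embryos make normal tailbuds, using gelatin- or agarose-coated dishes because naked eggs stick to plastic. A usual starting point is 50 V for about 16 ms in a 4 mm cuvette, in mannitol and seawater, 15 to 25 minutes after fertilization.

Test guides with ubiquitous Cas9, such as EF1alpha-Cas9, which is worth requesting now. With Brachyury-Cas9, unedited tissues will swamp the signal. Pool 100 or more larvae per guide, amplify the target and compare with siblings by amplicon sequencing, since natural indels can confuse Sanger traces. Keep the best two.

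For the experiment, start with 30 µg Brachyury-Cas9, 50 µg guide and 15 µg GFP per cuvette. Run each guide separately beside the control, because matching phenotypes argue against off-target effects. Fix when controls have just formed a single file, around stage 21 at roughly 10 hours, and again two to three hours later to distinguish delay from failure. Use 4% paraformaldehyde in seawater for 30 minutes and avoid methanol, which ruins phalloidin staining. Fixed embryos can wait several days in cold PBS for the confocal.

Score blind, aiming for 30 to 50 GFP-positive embryos per condition from each of three fertilizations. Make the main measure the fraction of labeled notochord cells per embryo that span the full width, and record notochord length too. Expression is mosaic, so expect local defects and keep the patchy embryos. Intercalation may depend on relative adhesion, so uniform loss could look normal while mixed patches stall. Score cells separately by whether they and their immediate neighbors are labeled, comparing mixed, fully labeled and unlabeled stretches with their counterparts in controls. GFP only tells you which cells are likely to be edited.

If nothing changes in any class, combine both guides and try an earlier driver such as Foxa.a. Before calling the cadherin dispensable, also target any bordering tissue that expresses it, since Brachyury-Cas9 largely spares those cells. Maternal protein or another cadherin could still mask a requirement.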